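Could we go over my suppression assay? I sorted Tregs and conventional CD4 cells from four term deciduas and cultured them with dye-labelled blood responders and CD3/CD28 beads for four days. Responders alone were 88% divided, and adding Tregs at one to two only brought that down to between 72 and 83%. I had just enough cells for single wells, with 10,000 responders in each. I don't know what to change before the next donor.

I'd reduce the beads first. With 88% of responders dividing, the stimulus is probably overriding suppression.

1. Titrate on blood before the next donor. Try one bead per 2, 5, 10 and 20 responders, with and without blood Tregs, in round-bottom plates without added IL-2. Choose a dose giving roughly 50 to 70% division and clear suppression.

2. Reanalyse your existing files using division index, since Tregs can reduce rounds of division while barely changing the percentage divided. Make sure unlabelled Tregs aren't being counted as divided responders, and give them a second dye next time.

3. Check the sorted cells for FOXP3 and viability. Activated decidual effectors can enter the CD25-high gate, so tighten it if purity is poor. If blood Tregs suppress and decidual ones don't, look here first.

4. Try 5,000 responders per well in the pilot. The same Treg yield then buys duplicates at one to two, or a well at one to one. Keep your conventional CD4 control at the same ratio, and run responders alone in triplicate. If you gate decidual Tregs as CD127-low, CD25-high CD26-low may recover more, since some express CD127. That may not hold everywhere, so first compare both gates for purity and recovery in an aliquot stained for FOXP3 and Helios.

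If even blood Tregs suppress poorly at low bead doses, switch to soluble anti-CD3 at around 0.5 µg/ml with irradiated, T-cell-depleted PBMCs. Freezing aliquots of one responder donor now will also make your deciduas much easier to compare.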